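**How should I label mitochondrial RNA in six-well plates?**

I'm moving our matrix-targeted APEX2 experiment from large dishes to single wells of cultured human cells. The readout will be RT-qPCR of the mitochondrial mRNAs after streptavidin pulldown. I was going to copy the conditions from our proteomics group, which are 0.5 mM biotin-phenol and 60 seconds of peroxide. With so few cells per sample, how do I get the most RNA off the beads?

Use 5 mM biotin-aniline, and cut the peroxide to 10 seconds. The 0.5 mM in your proteomics recipe holds back RNA recovery from the matrix of cultured human cells. Biotin-aniline at ten times that concentration brings down more RNA without much change in off-target capture. Don't just pour in extra biotin-phenol, because at 5 mM its better yield comes with substantially more RNA from the wrong places.

With the wells about 90% confluent, load the probe for 30 minutes at 37°C. Have your quencher ready (10 mM sodium ascorbate, 10 mM sodium azide, 5 mM Trolox). Add peroxide to 1 mM, time 10 seconds, and quench three times. Go directly into TRIzol, then do your DNase treatment, cleanup and pulldown.

The concentration is what earns you the extra material. The brief pulse keeps nearly all of that yield and maintains specificity. In case the dose worries you, the probe alone barely affects viability, though the full reaction does lower it.

Make up your labeling medium at 5 mM biotin-aniline and pulse one well at a time so each gets its 10 seconds.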